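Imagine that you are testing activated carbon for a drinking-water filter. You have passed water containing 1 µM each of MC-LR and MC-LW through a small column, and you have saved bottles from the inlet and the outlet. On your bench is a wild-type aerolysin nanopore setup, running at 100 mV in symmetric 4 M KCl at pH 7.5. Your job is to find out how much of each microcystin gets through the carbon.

Most of you would salt the inlet water and run it at full strength, expecting plenty of signal. You would probably get very few usable events. Aerolysin is good at catching these molecules and slow to let go. Give it too many and the blockades themselves change, developing two levels and often failing to clear. Your most contaminated bottle could give your lowest count.

So begin by planning the dilution. You want MC-LR at about 50 nM or below and MC-LW no higher than 25 nM, because even 50 nM MC-LW can stick. Filter at 0.2 µm, dissolve solid KCl to 4 M, match the pH, and dilute the inlet at least fortyfold overall with recording buffer. Start the outlet at that dilution too, since the carbon may have removed little.

Next, turn the voltage up to 160 mV and keep it there for everything. At 100 mV, MC-LW stays too long for you to collect enough events.

Now load cis and look at the current. Does each event have one level and come back to baseline? If not, dilute further. The evidence behind these concentrations is thin, and this is how you check them. If events are clean but infrequent, keep recording. You want over 500 per congener, using at least three pores.

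For each event, subtract blocked current from open current, divide by open current and multiply by 100. Fit Gaussians, expecting peaks between 40 and 60%. Dwell times, fitted with exponentials, overlap too much to identify congeners alone. Confirm the peaks by spiking a more dilute aliquot with one standard at a time.

Finally, fit an exponential to the inter-event times to get each congener's frequency. Compare it with blanks and that congener's calibration under identical conditions, then multiply the concentration by your dilution factor. Outlet divided by inlet is the fraction that got through.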